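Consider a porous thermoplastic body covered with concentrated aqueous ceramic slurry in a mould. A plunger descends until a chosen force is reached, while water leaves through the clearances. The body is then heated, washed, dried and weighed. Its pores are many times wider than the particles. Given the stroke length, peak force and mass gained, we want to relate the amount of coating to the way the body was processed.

Mass gain counts only particles that arrived while the slurry could still flow. A stroke L at speed v allows drainage for t = L/v. For 5 mm, that means 300 seconds at 1 mm/min but three at 100 mm/min. Longer drainage should stiffen the slurry outside even wide pores, and the resulting cake bears load, so peak force cannot establish filling. Therefore press at about 100–200 mm/min straight to a force below yield. This mechanism remains a hypothesis, so vary speed at fixed force and heating, and work where mass gain plateaus.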